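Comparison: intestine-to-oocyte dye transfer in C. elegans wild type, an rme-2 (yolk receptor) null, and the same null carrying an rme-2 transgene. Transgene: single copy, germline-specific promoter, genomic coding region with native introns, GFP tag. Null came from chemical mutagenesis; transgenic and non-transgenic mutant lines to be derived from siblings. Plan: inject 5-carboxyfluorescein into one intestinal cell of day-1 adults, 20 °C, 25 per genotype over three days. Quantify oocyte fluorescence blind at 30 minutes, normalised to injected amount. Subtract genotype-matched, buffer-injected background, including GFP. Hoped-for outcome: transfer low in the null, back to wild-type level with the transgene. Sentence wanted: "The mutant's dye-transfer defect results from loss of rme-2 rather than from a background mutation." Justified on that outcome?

The sentence attributes the defect to a gene, so the test is whether anything besides restored rme-2 could explain the recovery.

Chemical mutagenesis leaves other mutations, some possibly linked to rme-2. Deriving both mutant lines from siblings means that tightly linked mutations are shared and the rest of the background is similar. For an unlinked mutation to mimic rescue, it would have to persist with the null, cause the defect, and happen to segregate away in the transgenic line. That is a remote coincidence compared with a known oocyte uptake receptor restoring oocyte uptake.

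The construct could mislead if it supplied another gene or bypassed the defect through gross overexpression. It is, however, a single copy of the coding region under a germline promoter, with no broad flanking region. Native introns could in principle harbour another element, but that element would also have to be independently damaged in the mutant and be needed for this same transfer. Silencing or a disruptive tag would cause rescue to fail, so neither explains the hoped-for outcome.

The measurement is less symmetrical, because only the rescued line contains GFP, whose emission overlaps that of fluorescein. This could imitate rescue, but subtracting genotype-matched, buffer-injected background removes that contribution, along with any differences in autofluorescence between yolk-rich and yolk-poor oocytes. Normalisation covers the injected dose, and blinding covers scoring. Fluorescein is dimmer in acidic compartments, but quenching in yolk granules would reduce the wild-type and rescued signals, working against the expected difference.

The null might also impair transfer indirectly, through altered oocyte physiology or ovulation. That would still be a consequence of losing rme-2, and the sentence makes no claim that the receptor binds the dye.

Low transfer in the null with recovery to wild-type level would therefore justify the sentence as written, and the experiment should proceed as planned.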